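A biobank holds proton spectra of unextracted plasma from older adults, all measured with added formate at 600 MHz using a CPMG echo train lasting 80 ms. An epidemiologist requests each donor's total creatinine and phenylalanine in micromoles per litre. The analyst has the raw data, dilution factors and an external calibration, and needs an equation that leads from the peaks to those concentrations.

The natural first move is to scale area per proton by the calibration and dilution. That yields only the visible concentration, V, which for phenylalanine can be a third too low.

The shortfall arises because time spent on protein speeds transverse relaxation, erasing signal during the echoes. Under fast exchange, the whole pool shares one relaxation rate, and its natural linewidth is that rate divided by π. Lost area therefore comes with added width.

Let W be a resolved line's full width at half height in plasma, and W₀ its width in a well-shimmed protein-free standard matched for buffer, temperature and apodization. Let F and F₀ be the corresponding widths of formate, which senses shimming but does not bind. Since these contributions approximately add, binding supplies, in Hz:

b = (W − W₀) − (F − F₀)

Empirical calibration at these settings completes the relation:

Total ≈ V × (1 + 0.567b)

Thus b = 0.7 Hz turns 50 µM into about 70 µM. Evaluate b for every donor and metabolite, without a separate T₂ correction. The slope rests on one instrument, so verify it with certified reference plasma.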